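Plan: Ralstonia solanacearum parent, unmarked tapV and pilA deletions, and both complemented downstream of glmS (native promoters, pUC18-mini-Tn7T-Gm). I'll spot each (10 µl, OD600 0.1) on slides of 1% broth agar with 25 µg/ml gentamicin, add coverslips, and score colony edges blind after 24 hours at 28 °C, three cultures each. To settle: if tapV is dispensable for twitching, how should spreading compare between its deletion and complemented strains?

Mini-Tn7 inserts once downstream of glmS, carrying the restored gene and gentamicin resistance, and is maintained without selection. Could the insertion itself alter twitching? The site is generally neutral, so that is unlikely. The marker matters here because only the two complemented strains have it. The parent and both unmarked deletions are sensitive, and 25 µg/ml gentamicin should stop them growing.

On these slides, then, the complemented tapV strain will grow and form a twitching fringe, while the deletion will give little or no growth or spreading, even if tapV is dispensable. That would look like rescue, but would reflect antibiotic resistance. The giveaway will be that the parent also fails to spread.

I will leave gentamicin out of the slides for all five strains, and out of the starter cultures too. If tapV is dispensable, its deletion and complemented strains should then spread equally, with rafts and irregular edges like the parent's. The pilA deletion should grow with a smooth edge, and its complement should regain the fringe.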